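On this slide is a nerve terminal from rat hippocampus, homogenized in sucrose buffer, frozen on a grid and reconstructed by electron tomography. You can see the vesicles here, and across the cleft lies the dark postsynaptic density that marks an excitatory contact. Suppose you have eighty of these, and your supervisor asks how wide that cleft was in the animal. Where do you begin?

Begin by following each postsynaptic membrane through the volume and calling it sealed, open or uncertain. Then average each group separately within each preparation. Why bother? An open patch can sit about 40 nanometers from its partner, against roughly 31 in an intact synapse, even with a density as good as this one. Averaging everything could therefore inflate your answer. Sealed compartments stay near 32, making them your internal control. The evidence is slim and may depend on the buffer, so check your sealed group against intact synapses before giving your supervisor its value.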